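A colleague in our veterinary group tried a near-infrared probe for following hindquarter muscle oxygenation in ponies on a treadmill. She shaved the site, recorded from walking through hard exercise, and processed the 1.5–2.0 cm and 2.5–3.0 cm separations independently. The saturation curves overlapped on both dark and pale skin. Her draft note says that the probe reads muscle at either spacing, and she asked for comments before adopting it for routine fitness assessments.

The note claims more than the overlap shows. Pigment was always unlikely to cause trouble, because a thin absorber barely alters how steeply log amplitude declines with distance. Subcutaneous fat is the untested layer. Both spacings can take in enough of it to mute an exercise response while still matching each other, even in a trim animal.

The main revision is to measure fat depth at the shaved site in every pony, for example by ultrasound. She should then fit each spacing's walk-to-hard-exercise drop as a + b × depth and give a confidence interval for b. Drops that diminish with depth would support dilution, once sex and conditioning have been considered. Finding no trend among a few similar ponies would leave the question open.

Her existing files also allow a total hemoglobin comparison, 100 × (long − short)/short. A positive percentage would suggest that the longer paths reach more muscle beneath the fat.

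This reasoning rests on slender evidence from human thighs, which makes checking in ponies necessary. Until then, the note should say that the spacings agree and the contribution of fat is unknown.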